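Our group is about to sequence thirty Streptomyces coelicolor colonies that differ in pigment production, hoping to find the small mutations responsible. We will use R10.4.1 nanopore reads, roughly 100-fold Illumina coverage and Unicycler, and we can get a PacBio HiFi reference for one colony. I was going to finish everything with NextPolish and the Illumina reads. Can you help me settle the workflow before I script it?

Before scripting, test whether medaka, a nanopore-based sequence corrector, belongs ahead of NextPolish. In closely related Salmonella Newport assembled by Unicycler from R9.4.1 and deep Illumina reads, it adds errors at first, yet the pair ends with several times fewer than NextPolish alone. Whether Streptomyces and R10 reads behave that way is unsettled. If they do, your plan would leave extra false mutations to chase.

Take the Unicycler assembly of the colony with the HiFi reference and finish it twice. Give one copy four NextPolish rounds. Give the other one medaka round, using your basecaller's model, and then four NextPolish rounds. Medaka adds only minutes.

Align the two finished copies with MUMmer and score their disagreements against the HiFi sequence, passing over poorly supported regions. Compare final totals only, because the count straight after medaka can mislead you.

If most sites cannot be called either way, mask them when comparing colonies. Drop medaka after a tie or a loss, and script it for all thirty if it wins at most sites.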